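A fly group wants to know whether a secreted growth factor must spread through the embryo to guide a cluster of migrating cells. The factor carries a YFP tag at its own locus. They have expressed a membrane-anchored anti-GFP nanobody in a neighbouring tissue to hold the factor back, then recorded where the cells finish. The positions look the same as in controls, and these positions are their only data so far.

Image the neighbouring tissue for captured factor before concluding anything. Final position depends on ligand received, which is the normal supply minus what the trap diverts. Normal positions therefore follow if spreading is unnecessary, if enough ligand remains, or if nothing was caught. A compatible tag cannot exclude the last possibility, because nanobody capture varies between ligands. If nothing accumulates, express the factor's own binding receptor isoform there. This alternative comes from worms, where it displaces only about half the cells, so confirm capture in flies and measure depletion in correctly positioned cells.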